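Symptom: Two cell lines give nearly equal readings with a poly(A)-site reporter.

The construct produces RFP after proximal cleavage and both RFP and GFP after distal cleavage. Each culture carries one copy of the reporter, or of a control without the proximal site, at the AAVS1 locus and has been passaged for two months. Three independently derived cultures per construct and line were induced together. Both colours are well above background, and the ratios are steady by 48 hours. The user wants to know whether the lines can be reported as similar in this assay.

Explanation: These readings arise as nascent reporter RNA is cleaved at one site or the other during transcription. When the template is transiently transfected plasmid, lines that really differ can give similar ratios, even if the reporter responds normally to site strength and inhibitors. The remedy in that case is to integrate it, for example with piggyBac, and let the free plasmid clear.

Here the reporter already sits in a chromosome, at AAVS1, and two months of passaging is ample to dilute away any delivery plasmid. Masking by transient transfection therefore does not apply, and the cultures do not need rebuilding.

Action: Proceed with the normal analysis. Find the median log2(RFP/GFP) among the RFP-positive cells of each culture. Subtract the matching line's control value to allow for differences in translation. Using the independent cultures as replicates, estimate the difference between lines and its confidence interval. If the interval excludes any difference large enough to matter, report that the lines use this reporter's proximal site to a similar extent.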